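Blood contains roughly 600 µM albumin. At such levels, cells displaying a binding protein can give a stronger target signal in a flow cytometer, possibly because of crowding or because less target is lost to plastic. Affinity seems improved, and non-binding controls stay dark and give no warning.

The mild detergent CHAPS is added to keep proteins soluble. Yet a viral receptor-binding domain melts much earlier in buffer containing it, probably because detergent favours the unfolded state, so an ageing test at body temperature starts with partly unfolded material. In each case, something regarded as mere surroundings helps determine the measurement.

Consider a worked case.

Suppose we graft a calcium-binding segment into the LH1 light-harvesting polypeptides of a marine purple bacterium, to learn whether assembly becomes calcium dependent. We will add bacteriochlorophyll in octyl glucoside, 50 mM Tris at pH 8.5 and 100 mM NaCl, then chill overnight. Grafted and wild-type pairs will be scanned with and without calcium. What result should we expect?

Every cuvette contains the same concentrated bystander, and sheer numbers can make its weak influence decisive. Salt occupies the place of albumin and CHAPS, bringing ionic strength to about 0.115 M. Like the domain close to melting, the grafted pair may have little stability to spare. Like the dark control cells, wild type may be unaffected.

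We might therefore see wild type assemble throughout, and the graft only with calcium, if at all, even if calcium is dispensable. For this species that remains a suspicion. It rests on limited experience that marginal LH1 chimeras can lose all detectable calcium-free assembly around 0.06 M, by an unknown mechanism.

The dependence should be tested near 0.02 M, so leave out the NaCl. Do not substitute 50 mM phosphate, which gives about 0.12 M. Compare no addition, 5 mM CaCl₂ and an ionic-strength control of 15 mM NaCl at 4 °C, then raise the salt stepwise to find the graft's tolerance.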